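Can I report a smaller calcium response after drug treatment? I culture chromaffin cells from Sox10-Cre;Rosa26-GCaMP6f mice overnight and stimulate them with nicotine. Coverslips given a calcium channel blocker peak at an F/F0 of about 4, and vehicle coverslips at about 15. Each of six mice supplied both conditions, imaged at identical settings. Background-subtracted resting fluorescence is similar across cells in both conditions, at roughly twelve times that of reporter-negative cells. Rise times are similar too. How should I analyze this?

Yes, you can, and the ordinary F/F0 comparison is the right one.

Small ratios become misleading when cells hold so little indicator that they are barely fluorescent. That happens with patchy TH-Cre labeling, even on a Rosa26 reporter, where dim chromaffin cells can give ratios around sevenfold lower with normal timing. The suspected reason is that the cell's own fluorescence makes up most of F0.

Your resting measurements exclude that explanation. Both conditions start equally bright and far above the reporter-negative level. Roughly eleven twelfths of the baseline comes from GCaMP, so any compression is slight and shared by treated and control cells.

Go ahead and subtract background, take F0 from the frames just before nicotine, and find each cell's peak ratio. Average the cells within each mouse and condition, then compare drug with vehicle using a paired analysis across your six mice. Show the individual pairs and give the effect with its confidence interval. If the difference holds across animals, report that the blocker reduces the evoked calcium signal, expressing the size as a fluorescence change because GCaMP is nonlinear.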